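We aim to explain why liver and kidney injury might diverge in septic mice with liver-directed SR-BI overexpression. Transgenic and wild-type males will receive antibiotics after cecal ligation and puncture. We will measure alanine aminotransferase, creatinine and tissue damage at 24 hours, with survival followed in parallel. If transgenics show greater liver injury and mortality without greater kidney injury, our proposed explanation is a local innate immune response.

Each genotype will have a vehicle arm and a glucocorticoid-plus-mineralocorticoid arm, initially in a small pilot. This is necessary because male overexpressers have nearly lipid-empty adrenals and a reduced corticosterone response to sepsis, although adrenal transgene expression is minimal. Untreated comparisons alone therefore cannot isolate an immune effect. For survival and each organ marker, we will assess improvement against the same genotype's vehicle arm, as harm to treated controls could also shrink a difference. We will complete these contrasts before assigning a mechanism to either organ.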